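In the archaeon *Sulfolobus solfataricus*, hydroxyurea slows replication yet raises three of the four DNA precursors (dNTPs) relative to total RNA precursors (NTPs). On that measure, dATP, dGTP and dTTP roughly double or triple, while dCTP falls by up to half. Raw amounts of both dNTPs and NTPs fall, as does viability. Reading raw dNTPs alone, you could mistakenly think you had demonstrated inhibition of hydroxyurea's usual target, ribonucleotide reductase (RNR), which supplies DNA precursors.

The likely explanation is that this organism's hydroxyurea-insensitive class II RNR keeps working while DNA synthesis consumes less, and that dead cells lose their nucleotides but are still counted. Alternatively, NTPs may fall inside intact cells, raising the ratio without any dNTP buildup.

Expect some dNTPs to rise with other drugs that slow replication but spare RNR. Pyrimidine dNTPs rise in ciprofloxacin-treated *E. coli*. In some human cell lines, dCTP and dGTP rise soon after methyl methanesulfonate (MMS), and mainly dATP and dTTP rise after SN38. However, results differ between labs, so check your own system. That includes other organisms relying on class II RNR, where the response to hydroxyurea isn't established.

Ratios can also mimic a shortage. In human cancer lines, MMS, SN38 and the RNR inhibitor gemcitabine can double or triple major NTPs per cell. A dNTP/NTP ratio can therefore halve even when that dNTP is unchanged.

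To tell these situations apart:

1. Compare untreated cells with cells given the mildest dose that slows replication. Count intact cells using a dye that enters only damaged ones. Measure DNA content, since cell cycle shifts can change average pools.
2. Measure all four dNTPs and all four NTPs in each extract. A workable *Sulfolobus* recipe is to treat with 5 mM hydroxyurea for 4 hours, filter 2.7 × 10¹⁰ cells, and resuspend them in 0.7 mL of ice-cold 10% trichloroacetic acid with 15 mM MgCl₂. Even this dose kills some cells.
3. Check NTPs per intact cell. If they hold steady, divide each dNTP by summed NTPs and compare with untreated cells. If they shift either way, the ratio misleads, so turn first to dNTPs per intact cell.

Expecting depletion remains right where hydroxyurea inhibits a class I RNR on which the cells depend. Amounts per cell also need no correction for death when treated and untreated cells are equally intact and similar in size.

If dNTPs per intact cell rise or hold steady, or just one falls modestly, look beyond general precursor starvation. If any falls markedly per intact cell, suspect restricted supply and test RNR directly.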